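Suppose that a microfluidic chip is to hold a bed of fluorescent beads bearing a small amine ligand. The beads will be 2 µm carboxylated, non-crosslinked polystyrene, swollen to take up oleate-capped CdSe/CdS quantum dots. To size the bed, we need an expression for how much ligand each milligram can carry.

Titration counts groups that protons reach, whereas coupling requires access for an amine. Swelling leaves dots at the surface and cuts coupling by about two-thirds while raising the titrated total. The signal must therefore come from amine actually coupled.

Activate the loaded beads with EDC/sulfo-NHS, saturate with the cleavable amine N-APPA, wash, and add TCEP. Each bound molecule releases one 2-thiopyridone, so the supernatant's molar concentration is A₃₄₃/8,000 in a 1 cm cell. Multiplying by volume V (mL) and dividing by bead mass m (mg) gives 125 × A₃₄₃ × V/m nmol/mg. Size the bed from that value.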